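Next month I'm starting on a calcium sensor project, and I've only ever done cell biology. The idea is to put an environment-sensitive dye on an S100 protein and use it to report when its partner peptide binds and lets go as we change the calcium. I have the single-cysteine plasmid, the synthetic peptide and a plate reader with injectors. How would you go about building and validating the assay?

I'd label with acrylodan or badan and establish the signal at equilibrium before using the injectors. The main trap is that calcium alone opens a hydrophobic pocket on most S100s, so the dye may respond without any peptide.

Express the protein in E. coli and purify on phenyl Sepharose, binding in calcium and eluting with EGTA. Reduce with DTT, desalt, and label 50 µM protein with fivefold excess dye overnight at 4°C in the dark. Remove free dye and confirm single labelling by mass spectrometry.

Use black nonbinding plates with 200 nM protein in 50 mM HEPES, pH 7.4, 100 mM KCl and 0.005% Tween 20. Avoid phosphate, which precipitates calcium. Exciting near 385 nm, scan 420 to 600 nm in 1 mM calcium or EGTA, each with and without peptide. Choose the two wavelengths whose ratio changes most with peptide in calcium.

Next, titrate peptide from about 10 nM to 100 µM to get a Kd. Scrambled peptide should do nothing, and unlabelled S100 should compete, which also reveals whether the dye alters affinity.

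Finally, inject calcium to 1 mM, then pH-adjusted EGTA to 5 mM, alongside peptide-free wells. The signal should reverse, though measuring the rate may need stopped flow. If the peptide response is small, try IANBD, move the cysteine, or use polarisation with fluorescein-labelled peptide.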